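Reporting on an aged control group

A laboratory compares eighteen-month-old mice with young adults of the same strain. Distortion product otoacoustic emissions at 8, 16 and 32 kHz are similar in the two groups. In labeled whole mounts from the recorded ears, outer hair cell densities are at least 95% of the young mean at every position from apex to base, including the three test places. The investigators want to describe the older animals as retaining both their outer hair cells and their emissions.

The decisive detail is that cells were counted in the recorded ears along the whole cochlea. Survival has been measured directly against the proper reference, and the proposed description is sound.

Trouble arises when emissions are the only evidence for survival, or when a basal sample is taken to represent the entire organ. An aging mouse that hears well can lose half or more of its outer hair cells in apical and middle regions while its emissions change very little. In the present case, such loss would have appeared in the apical and middle counts, which are close to young values.

The investigators should therefore proceed with the ordinary report. They give amplitudes by frequency, together with the stimulus levels used. Beside these they give survival at each place, calculated as 100 × old density / mean young density, and show the variation among animals. They can then write, "Outer hair cells were largely retained at all sampled locations, and emission amplitudes were maintained at the levels tested." This conclusion requires no further experiment.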